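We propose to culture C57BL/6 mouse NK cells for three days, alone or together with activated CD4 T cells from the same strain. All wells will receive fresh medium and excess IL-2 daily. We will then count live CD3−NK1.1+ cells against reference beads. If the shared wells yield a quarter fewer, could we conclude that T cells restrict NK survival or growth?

Most reviewers would raise competition for IL-2, but supplying it daily in excess answers that. My concern is that a surface molecule stands in for a whole cell after prolonged contact. A marker that persists apart from its owner gets counted as though the owner were there. In cultured inner-ear tissue, for instance, cisplatin can destroy a sensory cell's body yet leave its hair bundle, which is then scored as a survivor.

In your wells, CD3 on an NK cell would be scored as a T cell. Only the shared wells have a source of it, so the error would imitate suppression.

Human NK cells acquire CD3 from activated CD4 T cells and drop out of strict gates. I only suspect this in your mouse cultures, so please test it. Dye all NK cells with CFSE before plating. Count live, dye-positive NK1.1+ singlets, admitting those with dim CD3, and compare with the strict count. A deficit caused by gating should disappear. Claim restriction only if it persists in the inclusive count.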